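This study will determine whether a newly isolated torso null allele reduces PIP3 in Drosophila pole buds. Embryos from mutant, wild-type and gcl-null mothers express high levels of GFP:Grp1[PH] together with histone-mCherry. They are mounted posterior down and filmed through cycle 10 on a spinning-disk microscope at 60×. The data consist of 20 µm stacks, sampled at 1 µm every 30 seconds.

**Endpoint.** We will compare bud membrane-to-cytoplasm ratios at cycle 10 metaphase by Mann–Whitney test, with embryos as replicates. Metaphase-aligned curves will cover the preceding 300 seconds.

**Rationale.** Regional brightness will not be scored, because abundant sensor can persist and spread at Torso-deficient poles, conceivably through binding other lipids as PIP3 falls. Stages will not be pooled. GCL keeps wild-type bud Torso low, and a reduction evident at metaphase may be invisible 150 seconds earlier.

**Measurement.** Buds and nuclei will be segmented in three dimensions. Cytoplasm equals eroded bud minus nucleus. Membrane equals dilated minus eroded bud, limited to pixels exceeding 105% of mean perinuclear cytoplasm. Each bud's ratio of raw means will enter its embryo's average for that frame.

**Checks.** The gcl nulls should exceed true wild type. We will vary the cutoff to detect compressed differences and process a membrane marker to assess geometry.

**Interpretation.** Ratios are relative and may include nonspecific binding. Prior support for the timing is sparse, so we will reassess it with lower sensor expression.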